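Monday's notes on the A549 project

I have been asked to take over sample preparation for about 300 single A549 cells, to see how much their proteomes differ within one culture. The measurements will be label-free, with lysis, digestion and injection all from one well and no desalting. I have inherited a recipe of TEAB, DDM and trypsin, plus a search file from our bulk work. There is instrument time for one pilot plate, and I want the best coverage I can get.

I can see why the recipe is so bare, since each addition risks contamination and loss. But what happens to cysteine? With no reductant it can stay in disulfides or oxidize, and I lose those peptides. DTT in the mix would prevent that with no extra pipetting. I can still do without alkylation, because the digest goes directly into acid, where thiols reoxidize slowly. That could buy nearly a fifth more precursors and about half that gain in proteins.

These are my steps, using conventional amounts that may need tuning.

1. I will make the mix on the day, with 100 mM TEAB at pH 8.5, 1 mM DTT, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% DDM. Two enzymes should leave fewer sites uncut, and low DDM limits buildup in the LC.
2. I will deposit one cell into each 1 µL portion, automating dispensing and incubation if I can.
3. I will hold the plate at 50 °C for two hours, guarding against evaporation.
4. I will add 3 µL of 0.5% TFA straight away, aiming for pH 2, and inject from the cooled wells.
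5. I will remove fixed carbamidomethylation from the bulk search file. Otherwise every rescued peptide will be sought at the wrong mass.

Labs have had mixed results with this, so the pilot has to decide. It will carry size-matched cells at 0, 0.5, 1 and 2 mM DTT, run in random order. Match-between-runs and multi-cell references stay out, as they could blur the difference. I want the lowest dose where cysteine precursors level off with no fall in total identifications or rise in missed cleavages.

If I find no cysteine peptides, I will inspect the search settings first and the DTT's age second. If they fade along the queue, I will check pH and waiting time. I cannot assume these plates store well for long. Any later neutral or basic step would require alkylation, and a question about native disulfides would rule out DTT.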